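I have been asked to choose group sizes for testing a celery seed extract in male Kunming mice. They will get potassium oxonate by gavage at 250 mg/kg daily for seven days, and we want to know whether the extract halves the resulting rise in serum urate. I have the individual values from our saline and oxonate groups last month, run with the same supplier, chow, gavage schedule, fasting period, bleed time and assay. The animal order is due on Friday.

Most people would put last month's means and standard deviation into an ordinary power calculation. Is there any reason I shouldn't?

That goes wrong when the expected rise is borrowed from a different regimen, especially by scaling injected doses to oral ones. In chow-fed ICR mice, even 1.5 g/kg orally twice daily for one to three days can leave urate near saline levels four hours after dosing, and added inosine brings it to only about 120 µM. Our seven-day Kunming schedule can work without a precursor, but laboratories get mixed results, so a borrowed number would need a pilot.

My numbers come from our own mice under identical conditions, so I can use them directly. I will set the target difference, d, to half the gap between the oxonate and saline means, and take s from the oxonate group's standard deviation. For 80% power at a two-sided 5% level, I need about 16s²/d² mice per group, rounded up. I will keep the routine saline controls to check the rise, and monitor for the kidney injury this schedule can cause.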